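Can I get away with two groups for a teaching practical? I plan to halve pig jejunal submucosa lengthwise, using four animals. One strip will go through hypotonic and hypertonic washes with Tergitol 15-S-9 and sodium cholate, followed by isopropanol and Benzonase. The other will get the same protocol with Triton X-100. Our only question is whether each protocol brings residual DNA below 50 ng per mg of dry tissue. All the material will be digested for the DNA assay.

Pig jejunal submucosa has smooth and wrinkled regions next to each other, and after decellularization endothelial cells can survive much better on the smooth one. Lengthwise halves can therefore hand each detergent a different region. In a viability comparison that can make the worse detergent win, however many pigs are used, and you would need to test both detergents within each region.

You are asking only whether these two protocols meet the DNA limit. Either region serves for that question, so two groups are enough. Here is how to run it.

1. Remove the serosa, halve the sheets and label every strip with its animal and protocol. Keep a little untreated tissue to show that your extraction recovers DNA.
2. Process the strips with matching wash volumes, times and temperatures, scaling the Benzonase to tissue area.
3. Cut several samples from each strip, dry them to constant weight and record their masses.
4. Digest the samples and extract the DNA, carrying a reagent blank and the untreated tissue through the same steps.
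5. Measure DNA against a standard curve, diluting any extract that falls above its range.
6. Multiply the blank-corrected concentration in ng/mL by the dilution factor and the extract volume in mL, then divide by dry mass in mg.
7. Compare each strip's result with your limit of 50 ng/mg. Show all four animals for each protocol, so that an average cannot hide a failure.

Have the students word their conclusion as a pass or fail for DNA removal. Passing does not show that two scaffolds would support cells equally well, since both regions can pass while differing widely in endothelial survival. For the question your practical asks, go ahead and halve the sheets as planned.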